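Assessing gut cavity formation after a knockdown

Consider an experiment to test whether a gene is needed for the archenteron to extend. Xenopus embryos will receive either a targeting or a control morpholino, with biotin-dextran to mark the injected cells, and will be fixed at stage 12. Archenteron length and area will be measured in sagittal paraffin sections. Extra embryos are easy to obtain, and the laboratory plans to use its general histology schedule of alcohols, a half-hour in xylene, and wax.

A cavity can be measured only where its walls are intact. A tear may be mistaken for archenteron, and discarding damaged embryos shrinks the sample. The comparison thus depends on section quality, and the step that deserves most attention is clearing.

General schedules limit time in xylene because it is reputed to make tissue brittle. For yolk-rich early Xenopus embryos, this may leave too little time. Experience at the microtome indicates that they section better after overnight clearing, although by how much is not known. A workable procedure is as follows.

1. Fix in MEMFA for an hour or more, and transfer to 70% ethanol for 24 hours.
2. Dehydrate in absolute ethanol and then absolute isopropanol, for one hour each.
3. Clear for 12–16 hours in pure xylene at room temperature.
4. Infiltrate in 65°C paraffin for one hour, embed, and section at 8–10 μm.

The tracer remains detectable. Pass slides through xylene, absolute ethanol and 70% ethanol for two minutes each. Wash twice for five minutes in binding buffer (100 mM Tris–HCl, 150 mM NaCl, pH 7.5), and incubate overnight at room temperature in streptavidin–alkaline phosphatase at 1:5,000 in the same buffer. Wash twice in binding buffer and for five minutes in reaction buffer (100 mM Tris–HCl, 100 mM NaCl, 50 mM MgCl₂, pH 9.5). Develop in 10% BM purple in reaction buffer overnight, dark and at 4°C. Stop in 100 mM Tris–HCl, 1 mM EDTA, pH 7.4, dehydrate in absolute methanol, air-dry fully, and mount in Vectashield.

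Before the main experiment, divide one dehydrated batch of extras between half-hour and overnight clearing, with several embryos in each and all else alike. Count intact sections per embryo on coded slides. Adopt overnight clearing if it is better, shorten it if it is worse, and let convenience decide a tie. If both are poor, look to dehydration and infiltration. Then process control and knockdown embryos side by side on the chosen schedule.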